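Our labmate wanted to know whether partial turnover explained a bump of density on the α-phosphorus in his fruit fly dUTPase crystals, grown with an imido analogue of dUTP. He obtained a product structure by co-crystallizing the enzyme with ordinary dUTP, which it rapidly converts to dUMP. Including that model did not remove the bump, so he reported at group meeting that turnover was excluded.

Turnover remains possible. Ordinary dUTP is consumed before crystals grow, so its product can bind in a relaxed pose. Analogue cleaved within the lattice can retain the post-inversion pose, with an oxygen in that bump, even once magnesium and leaving group are invisible. Leave the original analogue drops unreplenished until omit maps show just the monophosphate, build that product from the density, and refine it alongside substrate. With only one enzyme as precedent, overlay both product structures to confirm that they differ here.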